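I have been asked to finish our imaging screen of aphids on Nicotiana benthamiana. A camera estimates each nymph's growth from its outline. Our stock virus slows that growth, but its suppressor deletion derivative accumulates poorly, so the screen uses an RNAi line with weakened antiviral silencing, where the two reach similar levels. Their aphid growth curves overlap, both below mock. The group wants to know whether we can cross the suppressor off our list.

What can the camera actually distinguish? An aphid that eats little and one that eats something harmful both look small. Knocking down silencing could swap one cause for the other, just as a mutation could, so overlapping curves neither clear the suppressor nor show that this line behaves normally.

I need mock, intact and deletion treatments in both the parent and the RNAi line, with titers checked. I will calibrate the images against weight and follow at least 24 day-old nymphs per treatment for five days, calculating ln(final weight/initial weight)/days. Then they all go onto healthy parental plants, where I will compare their new growth rates with those of transferred mocks from the same line. Separately, about 15 adults per treatment need 12-hour electrical penetration recordings.

Less phloem ingestion followed by recovery means deterrence. Undiminished ingestion without recovery suggests toxicity, and anything else stays unresolved.

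The deciding question is which treatment behaves like intact virus in the parent. If the deletion virus does so in the RNAi line, the suppressor is dispensable as a trigger. It could still be causing a different injury in that line, which my images would never reveal.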